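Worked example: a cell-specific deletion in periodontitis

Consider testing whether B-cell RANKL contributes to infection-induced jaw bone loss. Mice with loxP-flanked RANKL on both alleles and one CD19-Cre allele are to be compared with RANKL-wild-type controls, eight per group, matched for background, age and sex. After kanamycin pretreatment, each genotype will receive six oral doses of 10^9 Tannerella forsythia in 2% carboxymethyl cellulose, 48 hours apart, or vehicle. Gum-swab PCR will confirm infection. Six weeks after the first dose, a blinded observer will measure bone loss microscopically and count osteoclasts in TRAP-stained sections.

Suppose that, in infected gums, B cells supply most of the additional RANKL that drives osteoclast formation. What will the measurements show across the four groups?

I start with what the deletion removes. CD19-Cre deletes RANKL in most B cells while sparing osteocytes, osteoblasts and T cells. Ordinary remodelling and tooth eruption should therefore be preserved, but most of the extra RANKL induced by infection should disappear.

Could I be seeing general B-cell dysfunction instead? RANKL can influence B-cell development, and the Cre insertion disrupts one CD19 copy. To change my interpretation, these would have to substantially reduce B-cell recruitment or antibacterial responses. One working CD19 allele generally supports near-normal function, and antibody production depends mainly on antigen receptors and T-cell help, which remain available. Weaker antibody protection would also tend to increase bacterial burden, making it a poor explanation for spared bone. Serum anti-Tannerella IgG and Cre-positive controls would check this, but I expect a small effect.

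I also wonder whether other cells could make up the missing RANKL. They would have to replace most of the infection-induced supply, and nothing here suggests that they would. They and any B cells escaping deletion could leave a small residual response.

I expect infected controls to show the greatest bone loss, measured from the cemento-enamel junction to the alveolar crest, and the most TRAP-positive osteoclasts. Both vehicle groups should have similar, low baseline values. Infected deletion mice should be PCR-positive yet remain near their own vehicle baseline, perhaps slightly above it. That smaller infection-induced increase in both measurements would support B-cell RANKL as a driver of the bone loss.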